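When does a measurement count more than its name promises?

Rehydration is often scored as fluid drunk minus urine passed. Water lost in stool is thereby counted as retained, which flatters concentrated milk drinks, because their unabsorbed carbohydrate holds water in the bowel.

Formation of non-infectious virus-like particles is often scored by pelleting their structural protein from culture fluid. A mutant making no recognisable particles can still give a strong band, probably because protein-laden membrane fragments also sediment.

Both totals include an extra contribution that differs between the groups compared.

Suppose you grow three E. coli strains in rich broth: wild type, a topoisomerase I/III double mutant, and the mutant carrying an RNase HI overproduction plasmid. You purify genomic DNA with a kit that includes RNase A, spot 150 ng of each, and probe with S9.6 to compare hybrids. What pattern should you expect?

Here again one readout pools whatever responds, so it can overstate its target.

| Total | Target | Extra |
|---|---|---|
| Intake minus urine | Retained water | Stool water |
| Pellet band | Particles | Probably membrane fragments |
| S9.6 spot | Hybrids | Double-stranded RNA |

Expect faint, strong and faint spots, respectively. However, double-stranded RNA can survive RNase A and is known to follow that very pattern. The mutant does accumulate hybrids, but its spot can exaggerate them, and rescue cannot identify what the antibody bound.

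To find out, treat two 300 ng aliquots per strain with about 2 units of RNase III, adding RNase H to one. Incubate for three hours at 37°C, clean up, and spot equally. Confirm that the double digest is nearly blank, then subtract it from its partner to obtain that strain's hybrid signal.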